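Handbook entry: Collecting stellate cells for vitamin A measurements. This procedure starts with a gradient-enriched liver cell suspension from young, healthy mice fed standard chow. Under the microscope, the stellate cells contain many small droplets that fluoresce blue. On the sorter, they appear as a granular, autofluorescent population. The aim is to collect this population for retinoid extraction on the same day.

1. Check the source. Green-fluorescent hypertrophied cells from fatty, fibrotic liver need a side-scatter ceiling, because the most granular mostly emerge opaque. These mice are healthy and their cells are quiescent, so the usual gate applies.
2. Exclude debris and doublets, which would contaminate the extract.
3. Excite at 405 nm and collect the blue-positive population, because quiescent droplets fluoresce only blue. Keep its granular cells, with no added ceiling.
4. Inspect an aliquot to confirm droplet-bearing cells, then extract promptly in dim light, because retinoids are light-sensitive.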